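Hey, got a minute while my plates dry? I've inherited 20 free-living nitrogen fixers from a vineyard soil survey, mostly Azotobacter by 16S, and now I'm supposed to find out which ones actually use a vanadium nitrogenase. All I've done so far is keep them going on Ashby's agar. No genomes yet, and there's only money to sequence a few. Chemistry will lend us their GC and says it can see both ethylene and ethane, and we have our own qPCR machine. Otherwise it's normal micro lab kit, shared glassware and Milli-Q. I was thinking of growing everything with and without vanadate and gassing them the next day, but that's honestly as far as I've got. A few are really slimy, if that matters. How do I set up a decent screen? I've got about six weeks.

I'd screen by PCR first, then test the positives for activity after starving them of molybdenum. Overnight vanadate could miss real positives because Azotobacter stores Mo, and even traces repress the V system.

In week one, restreak for purity, freeze glycerol stocks and run published vnfD and vnfG primer sets, plus anfD, with 16S as an extraction control. Get wild-type A. vinelandii as your positive control and Sanger sequence the products, since these genes cross-amplify. For the slimy ones, use young cells and wash them before extracting DNA.

Spend weeks two and three passaging the candidates, plus a couple of PCR negatives, three or four times at 1:100 in liquid Burk's medium without Mo. Keep the iron, and include 10 mM ammonium acetate so everything grows. Milli-Q is fine, but use fresh plastic or your own acid-washed flasks, and skip agar, which can carry Mo.

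In week four, wash the cells into nitrogen-free medium with no added Mo or V, 1 µM vanadate, or 1 µM molybdate, in triplicate. After a day or two shaking at 28 to 30 °C, seal 2 mL in a 20 mL vial with 10% acetylene and sample at one and three hours. Include uninoculated and no-acetylene blanks, and have chemistry demonstrate that they can see ethane at 0.3% of ethylene beside that much acetylene. You're looking for vanadate-stimulated growth and ethane clearly above the blanks, largely disappearing with molybdate. Don't insist on the textbook 2 to 4% of ethylene, since real positives can fall below 1%. Slime distorts OD, so normalise rates to protein. If your positive control makes no ethane, suspect leftover Mo before trusting any negatives.

Freeze pellets from those same cultures for vnfD and anfD RT-qPCR in week five, with no-RT controls. That matters because the iron-only enzyme also makes ethane, as apparently can the Mo enzyme's protein, NifDK, in Mo-starved A. vinelandii, possibly by taking up the vanadium cofactor. Sequence the few isolates where genes, ethane and expression agree, keeping week six for repeats. If the PCR is troublesome, just put all 20 through the gas assay once and replicate the hits.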